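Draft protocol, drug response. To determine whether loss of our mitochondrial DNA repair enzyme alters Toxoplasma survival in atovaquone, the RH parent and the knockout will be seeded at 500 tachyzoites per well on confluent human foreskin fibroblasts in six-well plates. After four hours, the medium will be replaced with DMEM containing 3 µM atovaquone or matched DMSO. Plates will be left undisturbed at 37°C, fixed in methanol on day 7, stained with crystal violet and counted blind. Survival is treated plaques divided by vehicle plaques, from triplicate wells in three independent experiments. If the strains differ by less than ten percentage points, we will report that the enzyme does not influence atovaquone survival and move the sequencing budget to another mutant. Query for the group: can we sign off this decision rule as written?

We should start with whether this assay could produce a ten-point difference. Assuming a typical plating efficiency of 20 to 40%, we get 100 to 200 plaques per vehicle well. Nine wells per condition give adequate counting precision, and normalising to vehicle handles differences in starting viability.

A ten-point gap, however, requires at least one strain to make 10 to 20 visible plaques per treated well. Atovaquone typically halves RH growth at about 100 nM or less, and we are applying thirty times that or more. Untreated parasites already need most of a week to make good plaques, so any substantial slowing pushes survivors past our fixation day. Two counts near zero would then pass as evidence of no effect.

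We cannot calculate the delay, or whether growth continues at all. Here we depend on limited experimental evidence, which indicates that repair-deficient Toxoplasma can survive this dose and grow slowly, giving nothing to count at day 7 but clear plaques by roughly day 12. That does not tell us our knockout's result, but it makes the early endpoint unsafe.

We should not sign this off. We should add 3 µM after invasion as planned, leave it on and fix both strains' treated plates at about day 12. Vehicle plates should be fixed separately at days 5 to 7, with both times reported. A spare treated plate, examined for viable vacuoles at day 7, will show whether slow survivors are present. The sequencing budget stays put until we have treated counts large enough to resolve ten points.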